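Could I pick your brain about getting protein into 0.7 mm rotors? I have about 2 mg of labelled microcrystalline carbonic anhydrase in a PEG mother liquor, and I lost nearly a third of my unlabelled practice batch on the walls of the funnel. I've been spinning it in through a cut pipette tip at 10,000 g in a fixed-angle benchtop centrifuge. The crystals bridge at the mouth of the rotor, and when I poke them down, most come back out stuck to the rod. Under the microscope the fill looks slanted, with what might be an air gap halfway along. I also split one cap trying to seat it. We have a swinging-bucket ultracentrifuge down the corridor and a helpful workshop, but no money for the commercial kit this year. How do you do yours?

I'd have the workshop make a funnel and rotor holder for the swinging-bucket ultracentrifuge. The fixed angle explains your slanted fill and much of the wall loss, whereas force along the rotor axis packs the crystals and expels air without any poking. The rotor holds only about 0.6 microlitres, or roughly half a milligram of protein, so you have enough for more than one attempt.

Ask for a PEEK funnel with a steep, polished cone and an outlet just narrower than the rotor bore, so there is no ledge. It should seal against the rotor mouth but rest its weight on a holder that supports the rotor and bottom cap and matches the bucket's base. Have the centrifuge's owner approve it, balance it with a twin, and test it with mother liquor for leaks.

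Bridging usually means clumps or too thick a slurry. Disperse about 0.7 mg in 20 to 50 microlitres of mother liquor with a low-retention tip, and load it in three or four portions. Spin each for 10 to 15 minutes at about 30,000 g, at your crystallisation temperature. Rinse the walls with the supernatant, since water or plain buffer may dissolve the crystals, and finish with an hour at up to 100,000 g if the tool is rated for it. If it still bridges, gently crush the larger crystals.

The cap probably split because it went in crooked or against trapped liquid or pellet. Clear its full seating depth with a depth-marked drill bit turned by hand, wick the rim dry, and press it home in a guide block under the microscope. Weigh the rotor before and after a test spin to catch leaks, and rehearse everything with unlabelled crystals.

If the workshop is slow, seal the rotor to a low-retention tip, support it upright in a tube, and use a swing-out benchtop centrifuge at 3,000 to 5,000 g. It takes longer and packs less densely, but fills evenly.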